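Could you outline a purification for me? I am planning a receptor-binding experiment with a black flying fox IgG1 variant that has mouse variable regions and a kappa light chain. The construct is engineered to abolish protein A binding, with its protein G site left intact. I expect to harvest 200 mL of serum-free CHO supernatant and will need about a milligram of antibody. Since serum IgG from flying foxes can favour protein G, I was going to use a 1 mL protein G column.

The usual approach is to pick whichever resin suits the animal's serum IgG, and its flaw is that pooled serum antibodies need not predict what will work for one recombinant subclass. That matters for ordinary black flying fox IgG1 made in CHO cells, which purifies well on protein A despite the serum preference. It also matters for an unfamiliar Fc, where small columns of both resins should settle the choice.

Your construct, however, has had its protein A binding deliberately removed and keeps its protein G site. There is no usable resin here for the serum behaviour to talk you out of, and a comparison would only spend supernatant.

1. Spin out the cells and filter the supernatant. Set aside a sample of this load.
2. Estimate how much antibody the 200 mL contains and compare that with the column's stated capacity. Split the load if necessary.
3. Equilibrate the protein G column in a neutral buffer such as phosphate-buffered saline.
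4. Load at the supplier's recommended flow rate. Keep the flow-through so that any uncaptured antibody can be recovered.
5. Wash with the same buffer until absorbance at 280 nm returns to baseline.
6. Elute with 100 mM glycine, pH 2.7, into tubes holding enough 1 M Tris, pH 8.5, to neutralise each fraction. Work out that volume beforehand with blank eluent.
7. Pool the protein-containing fractions, exchange them into your assay buffer and measure the concentration to see whether you have your milligram.
8. Run load, flow-through and eluate on a reducing gel. The eluate should show chains near 50 and 25 kDa.
9. Check by size exclusion that the product is monomeric, and remove any aggregate, which would distort receptor binding.

Go ahead with the protein G column as you planned.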